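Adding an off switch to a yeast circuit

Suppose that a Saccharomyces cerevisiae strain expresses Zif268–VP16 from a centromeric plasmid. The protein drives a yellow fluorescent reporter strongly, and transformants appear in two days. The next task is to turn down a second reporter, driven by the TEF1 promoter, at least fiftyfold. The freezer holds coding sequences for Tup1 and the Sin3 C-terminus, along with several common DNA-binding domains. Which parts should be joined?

Join Tup1 to TetR. Reusing Zif268 looks economical, but attaching either Tup1 or the Sin3 C-terminus to it can prevent usable colonies from forming, however well the activator grew. Even the HAC1 promoter, about a tenth as strong as TEF1, offers no protection on a centromeric plasmid.

The probable reason is repression of host genes. A site of length L arises by chance about 2G/4^L times in a genome of G bases. For yeast, nine bases give roughly 90 matches, whereas the 19-base tet operator gives essentially none. TetR fusions to either domain permit normal colonies, with Tup1 repressing far better, by around a hundredfold.

Place a linker containing an SV40 nuclear localisation signal between TetR and the downstream Tup1, and drive the fusion with the HAC1 promoter. Insert four tet operators into the TEF1 promoter. Compare single-cell fluorescence with and without repressor, then check for recovery in 50 µM tetracycline.

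This advice rests on sparse growth observations rather than mapped binding, so plate any alternative design beside the TetR version.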